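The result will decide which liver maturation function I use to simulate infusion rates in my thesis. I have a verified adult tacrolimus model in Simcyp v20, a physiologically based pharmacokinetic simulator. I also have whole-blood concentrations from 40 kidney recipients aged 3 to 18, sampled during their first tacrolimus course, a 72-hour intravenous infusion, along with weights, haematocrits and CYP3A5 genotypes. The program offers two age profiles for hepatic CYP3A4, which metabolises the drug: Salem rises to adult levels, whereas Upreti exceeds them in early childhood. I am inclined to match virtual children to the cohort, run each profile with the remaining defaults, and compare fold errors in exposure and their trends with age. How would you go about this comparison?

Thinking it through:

Intravenous dosing removes absorption and nearly all gut metabolism from the problem, so exposure mainly reflects hepatic clearance. Incomplete approach to steady state should matter little if the actual infusion rates and sampling times are simulated. CYP3A5 expressers clear tacrolimus faster, but genotypes are available, and matching them along with age and weight deals with that imbalance.

Blood composition is less easily matched. Default virtual children have healthy haematocrits, whereas new kidney recipients are usually anaemic. Tacrolimus resides mostly in red cells, and its hepatic extraction is low, so whole-blood clearance is approximately intrinsic clearance multiplied by the unbound plasma fraction and divided by the blood-to-plasma ratio. That ratio is nearly proportional to haematocrit. For illustration, a haematocrit of 0.29 instead of 0.39 lowers it by about a quarter, raising whole-blood clearance by about a third with no change in enzyme activity.

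Higher clearance is also what Upreti predicts relative to Salem. A simulation with healthy blood could therefore favour Upreti because extra enzyme compensates for excess red-cell binding. Age trends offer only partial protection, since the haematocrit shortfall may itself vary with age. Nor does adult verification settle the matter, because it does not establish that binding is right in anaemic children. The wrong profile could fit this cohort and then misdirect infusion rates for patients with different haematocrits.

The comparison is worth running, but with red-cell binding individualised first. Enter each child's measured haematocrit alongside age, weight and genotype, and confirm that the blood-to-plasma ratio is recalculated from it instead of remaining a fixed compound input. Then run both profiles with everything else identical and compare log fold errors against age, with confidence intervals, looking particularly at the youngest children, where the profiles diverge most. The direction of the haematocrit bias is fairly certain, although whether it would reverse the ranking is not. If the corrected results cannot separate the profiles, the thesis should report infusion rates under both.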